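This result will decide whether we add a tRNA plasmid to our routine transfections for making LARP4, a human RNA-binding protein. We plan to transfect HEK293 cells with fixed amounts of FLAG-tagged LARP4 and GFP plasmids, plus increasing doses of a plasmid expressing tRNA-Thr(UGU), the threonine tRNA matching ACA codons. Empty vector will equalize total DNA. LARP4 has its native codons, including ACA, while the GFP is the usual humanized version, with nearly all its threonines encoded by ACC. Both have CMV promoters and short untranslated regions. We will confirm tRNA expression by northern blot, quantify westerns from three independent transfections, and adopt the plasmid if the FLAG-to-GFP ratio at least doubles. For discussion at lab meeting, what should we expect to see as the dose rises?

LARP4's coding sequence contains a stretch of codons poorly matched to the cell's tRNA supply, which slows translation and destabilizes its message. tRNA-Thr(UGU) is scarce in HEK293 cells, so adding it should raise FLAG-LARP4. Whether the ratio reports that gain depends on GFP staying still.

Can we count on that when we are changing the translation machinery that both messages use? GFP still needs threonine, and our only assurance is that its ACC codons are conventionally read by a different tRNA.

That assurance turns out to fail, which has been observed in a limited set of experiments and cannot be read off a codon table. Codon-optimized GFP itself tends to increase when HEK293 cells receive more of this tRNA. Broader wobble reading is a suspected reason, and there is little evidence to extend the effect to other tRNAs or cell lines. For us, it means that equal gains in the two proteins would cancel completely, making a real improvement look like failure.

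We should tell the lab to expect both FLAG and GFP to climb, with fair confidence, although we cannot say whether the ratio will stay below two. We should adopt the plasmid if FLAG per total protein doubles across the three transfections. Titrating the tRNA against GFP without LARP4 will show how strongly the reporter responds by itself.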